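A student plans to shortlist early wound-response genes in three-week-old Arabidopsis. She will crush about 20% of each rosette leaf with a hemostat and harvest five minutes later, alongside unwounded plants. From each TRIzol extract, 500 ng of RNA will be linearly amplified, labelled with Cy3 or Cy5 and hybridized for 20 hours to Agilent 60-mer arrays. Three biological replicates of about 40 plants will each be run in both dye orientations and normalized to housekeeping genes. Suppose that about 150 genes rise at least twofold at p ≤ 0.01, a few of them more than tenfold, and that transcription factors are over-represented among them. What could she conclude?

The first consideration is whether five minutes allows a real change in transcript abundance. Wound-triggered calcium and electrical signals spread within seconds to a minute or two, and RNA polymerase II travels at roughly one to three kilobases per minute. Short genes with ready promoters can therefore yield finished transcripts in time, and a tenfold rise is feasible from a low starting level. Longer or slower genes will be under-represented. Harvesting must be prompt, but brief handling that induces the same genes in controls would mainly shrink the differences.

Chance positives also deserve consideration. Testing roughly 20,000 to 30,000 genes at p ≤ 0.01 could give 200 to 300 nominal hits with no true effect. However, these candidates must also rise twofold across three large pools, with dye swaps cancelling dye preference. Noise would have to be unusually large to satisfy those conditions often, and would not be expected to favour transcription factors. Some weak, borderline hits may be false, but they are unlikely to dominate.

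Normalization would mislead if housekeeping transcripts fell by about half in wounded samples. That is implausible within five minutes, since these RNAs are generally long-lived and most of each leaf remains intact. Amplification biases are largely specific to each transcript and shared between treatments, so they mostly cancel in the ratios.

She could conclude that about 150 genes are credible candidates whose transcripts accumulate within five minutes of wounding, and that the enrichment for transcription factors is consistent with an early regulatory wave preceding later defence responses. The data would not establish that these genes are specific to wounding, that they control the later response, or that every rise reflects new transcription rather than RNA stabilization. Ranking by effect size and false discovery rate, then following leading candidates with an RT-qPCR time course, would be a sound next step.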